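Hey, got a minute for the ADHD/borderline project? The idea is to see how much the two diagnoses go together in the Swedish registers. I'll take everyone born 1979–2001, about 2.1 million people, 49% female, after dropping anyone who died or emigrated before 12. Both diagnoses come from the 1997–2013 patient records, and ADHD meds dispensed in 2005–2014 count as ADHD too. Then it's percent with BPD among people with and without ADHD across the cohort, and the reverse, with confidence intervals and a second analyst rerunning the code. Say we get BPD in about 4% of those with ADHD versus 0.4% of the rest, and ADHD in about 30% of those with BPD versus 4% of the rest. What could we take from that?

That's a big gap, so I'd ask whether pooling sexes and birth years could produce it. Both diagnoses would have to cluster strongly in the same demographic groups, and they lean opposite ways. Recorded ADHD skews male and younger, while BPD skews female and, in this cohort, older. If anything, pooling should understate the overlap. With roughly 85,000 people with ADHD and 11,000 with BPD, your intervals will be narrow too.

You could say the two diagnoses strongly co-occur in the registers. BPD is about ten times as common in people with ADHD, and nearly a third of those with BPD have recorded ADHD, although most people with ADHD have no BPD diagnosis.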